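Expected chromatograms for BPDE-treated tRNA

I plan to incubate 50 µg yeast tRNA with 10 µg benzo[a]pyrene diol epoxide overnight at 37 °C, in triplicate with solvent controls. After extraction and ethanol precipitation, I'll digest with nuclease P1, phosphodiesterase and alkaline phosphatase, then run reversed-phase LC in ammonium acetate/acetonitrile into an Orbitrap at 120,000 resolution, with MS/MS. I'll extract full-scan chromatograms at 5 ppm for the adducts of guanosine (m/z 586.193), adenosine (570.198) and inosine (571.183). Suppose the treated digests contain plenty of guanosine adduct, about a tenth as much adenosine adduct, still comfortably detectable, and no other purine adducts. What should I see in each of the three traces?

This digestion and detection scheme is most familiar from DNA adduct work, so it is worth checking what changes with tRNA. Its folding and modified nucleosides could slow digestion, but nuclease P1 followed by phosphodiesterase and phosphatase handles most of these, and your digests already contain ample adducted nucleosides. Yeast tRNA also contains some inosine, and deaminase contamination in the enzymes can generate more. Neither matters under your supposition that no other purine adducts are present.

The more specific concern is whether the adenosine adduct's isotope peaks could appear in the inosine trace, since the two compounds differ by only 0.984 Da. With 30 carbons, the adenosine adduct has a carbon-13 peak about a third as intense as its main peak, at m/z 571.202. That is roughly 33 ppm above your inosine target, while the much weaker nitrogen-15 peak at 571.195 is about 22 ppm above it. Your window extends only about 0.003 either side of 571.183. Even allowing for Orbitrap resolution falling to roughly 70,000 at this mass, the peak width is about 0.008, against a carbon-13 separation of 0.019. With normal calibration and centroided data, neither isotope peak will be extracted, although they would be on a unit-resolution instrument.

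You should therefore see a strong signal at 586.193, probably as a cluster of peaks because BPDE gives stereoisomeric adducts, up to four main ones from racemic anti-BPDE. The 570.198 trace should show its own cluster with roughly a tenth of the summed area, subject to ionisation differences. MS/MS should show ribose loss to 454.151 and 438.156 respectively, with BPDE-derived ions near 303, 285 and 257. The 571.183 trace should be empty or at baseline, including where the adenosine adducts elute, and the solvent controls should lack adduct peaks in all three traces.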